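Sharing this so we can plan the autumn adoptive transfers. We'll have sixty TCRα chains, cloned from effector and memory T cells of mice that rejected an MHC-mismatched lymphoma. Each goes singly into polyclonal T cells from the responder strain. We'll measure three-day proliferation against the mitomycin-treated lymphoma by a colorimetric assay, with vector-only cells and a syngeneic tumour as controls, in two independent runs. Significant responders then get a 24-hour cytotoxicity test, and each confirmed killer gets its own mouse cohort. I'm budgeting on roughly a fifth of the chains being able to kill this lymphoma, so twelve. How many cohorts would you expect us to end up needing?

Is a fifth plausible? Each introduced α chain must pair with whatever β chain the cell already has, so it works best when it dominates recognition. Some chains do. I can accept twelve true killers as a working guess. But cohorts go only to chains that first pass the proliferation screen.

What does that screen need? It works well when control cells are quiet and responders divide strongly. Are these controls quiet? Probably not. The lymphoma is MHC-mismatched, and polyclonal T cells already contain many alloreactive clones. Vector-only cells should respond too. Transduction usually requires activation, which adds more background. Meanwhile, only some α and β pairings will recognise the tumour. A useful chain may therefore add little to a large signal.

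Can the readout resolve that? I doubt it will do so reliably. A colorimetric assay reports the metabolism of the whole well, including surviving tumour cells. Killing also doesn't require strong division. A good killer could even lower the signal by destroying its stimulators.

Do the controls rescue it? The syngeneic tumour exposes nonspecific responses, and two runs guard against flukes. That makes excess false hits a small worry. Neither recovers a missed chain, and requiring significance twice loses more. Mispairing could weaken some chains, but your one-fifth estimate presumably allows for that. The cytotoxicity test can only shorten the list.

So how many survive? If the screen catches a quarter to a half of twelve killers, you get three to six. That fraction is my judgement. I am fairly confident of the shortfall and much less sure of its size.

As written, I would expect about four cohorts, plus controls. I would instead run the cytotoxicity test on all sixty chains, against vector-only cells, before booking mice. With that change, twelve becomes a reasonable budget.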